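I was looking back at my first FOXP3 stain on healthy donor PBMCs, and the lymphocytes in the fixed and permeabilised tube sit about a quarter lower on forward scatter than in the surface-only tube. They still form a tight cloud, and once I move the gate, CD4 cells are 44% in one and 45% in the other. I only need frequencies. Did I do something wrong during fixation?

No, that's normal. FOXP3 fixation and permeabilisation buffers change the cells' size and refractive properties, so a drop of a quarter in forward scatter is unremarkable. A tight cloud and CD4 frequencies of 44% and 45% suggest the cells came through well.

Moving the gate was right, and you can use the frequencies. Keep a separate scatter gate for fixed samples, and check that the forward scatter threshold isn't clipping the smallest cells, raising the voltage a little if they sit close to it. Next time, put your unstained and FMO controls through the same buffers, since fixation also shifts background fluorescence.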